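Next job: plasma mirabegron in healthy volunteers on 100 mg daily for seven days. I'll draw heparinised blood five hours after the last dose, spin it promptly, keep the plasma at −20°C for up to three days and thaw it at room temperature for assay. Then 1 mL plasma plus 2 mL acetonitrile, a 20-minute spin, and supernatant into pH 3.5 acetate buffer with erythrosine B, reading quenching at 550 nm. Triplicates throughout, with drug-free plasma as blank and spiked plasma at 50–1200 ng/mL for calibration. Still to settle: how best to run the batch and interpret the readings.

Run blank, calibrators and volunteer samples together, thaw each once, and add the acetonitrile as soon as it has thawed. Subtract each fluorescence reading from the processed plasma blank, fit this decrease against spiked concentration, and report each volunteer's mean and spread from that line. No storage correction is needed.

Could drug disappear before I measure it? Mirabegron has an amide bond that plasma butyrylcholinesterase can hydrolyse, so liquid plasma shouldn't sit around warm. A substantial loss would be a concern with long bench time or repeated thawing, and this schedule involves neither. The blood is spun promptly, three days at −20°C allows very little enzyme activity, and a small aliquot thaws in minutes. Two volumes of acetonitrile then precipitate the enzyme, so the 20-minute spin adds essentially no exposure. Any loss should be small beside the assay scatter and the differences between people.

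Calibrators go through the same precipitation, which accounts for recovery and the threefold dilution, so I shouldn't multiply by three again. Keep the time between adding dye and reading constant, since I'm comparing differences in fluorescence.

Five hours is close to the usual peak, and seven days is about steady state, so these are near-peak concentrations. As a rough estimate I expect around 100 ng/mL, towards the bottom of the curve. Anything under 50 ng/mL gets reported as below the calibrated range.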